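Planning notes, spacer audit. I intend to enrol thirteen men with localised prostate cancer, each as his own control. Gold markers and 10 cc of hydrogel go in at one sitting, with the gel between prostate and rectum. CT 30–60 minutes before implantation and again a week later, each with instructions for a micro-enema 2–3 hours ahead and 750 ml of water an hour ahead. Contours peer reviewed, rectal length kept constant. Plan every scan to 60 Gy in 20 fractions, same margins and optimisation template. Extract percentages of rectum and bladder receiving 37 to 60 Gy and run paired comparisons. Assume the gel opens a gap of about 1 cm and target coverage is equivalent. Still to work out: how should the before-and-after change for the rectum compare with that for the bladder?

Let's follow one man through both visits. He uses his enema, and his rectum empties. An hour or two later he drinks 750 ml, and his bladder is filling steadily when we scan him. Nothing has been implanted yet, so we capture undisturbed anatomy. Then the markers and gel go in. His prostate swells a little from the needles, while the gel sets and holds his anterior rectal wall about 1 cm further back. A week later he repeats the preparation and lies down again.

Is he still in the state we want to measure? The gel keeps its bulk for roughly three months, so the gap is intact. Swelling from a few markers should be slight by now, and we recontour and replan anyway. It would take substantial enlargement to push much more bladder into the high-dose region.

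Could his filling differ systematically? He may be more anxious or less hydrated before the procedure, and a fuller bladder at the second visit would lower its percentage volumes without any help from the gel. As a rough illustration, 20% more volume turns a reading of 12% into 10%. But he has the same drink, enema and timings on both days, so we mostly expect scatter in either direction. For the rectum, with length fixed, halving the percentage through filling alone would require something like a doubling of volume, consistently across the men. That is implausible after matched enemas.

Now we look at what each organ receives. His rectal wall has moved down a steep dose gradient, while his bladder neck still sits against the prostate. We should therefore see a clear rectal reduction across 37 to 60 Gy, proportionally greatest near 60 Gy, where the volume will probably fall by well over half. The bladder should show little or no systematic change.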